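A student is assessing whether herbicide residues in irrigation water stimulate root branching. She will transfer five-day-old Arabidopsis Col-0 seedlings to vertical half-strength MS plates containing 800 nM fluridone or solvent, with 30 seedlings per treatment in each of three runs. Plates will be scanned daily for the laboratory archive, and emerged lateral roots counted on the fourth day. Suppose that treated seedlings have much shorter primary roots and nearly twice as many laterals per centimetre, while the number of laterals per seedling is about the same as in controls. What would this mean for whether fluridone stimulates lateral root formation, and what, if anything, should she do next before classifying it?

Laterals per centimetre is a ratio, and the same count on a root about half as long would nearly double it without one extra branch. So the density gives me no evidence of stimulation. I am tempted to call branching unchanged, but first I need to know whether those equal totals come from comparable stretches of root.

Both groups spent five days growing identically and arrived with a similar length of root, already carrying primordia and specified branch sites. Only afterwards did they diverge, with controls adding much more new root. Since laterals take a few days to emerge, most of those counted on day four probably sit on the inherited segment, although controls may also have some on their earliest new growth. Equal totals could therefore mean that both groups simply brought out the branches they already had. They could also conceal extra emergence on the old segment under fluridone, offset by fewer laterals below it. Those readings would classify the compound differently.

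Solvent and transfer handling are matched, and ninety seedlings per treatment over three runs make a large missed change in the total unlikely. Fluridone blocks carotenoid synthesis, so bleaching and reduced abscisic acid could both affect growth, but identifying the mechanism would not tell me whether branching increased. Staining primordia would address initiation, though that is more work than this apparent stimulation yet warrants.

The daily scans already hold the useful comparison. The earliest locates each root tip at about the time of transfer, and the rest show where and when laterals appeared.

I would read this, fairly confidently, as inhibited primary root growth with no demonstrated stimulation of lateral formation. There remains a risk that equal totals hide a local effect. Before classifying it, she should use the archived scans to count laterals separately above and below the tip position at transfer, and credit fluridone with locally promoting branching only if the older segment consistently carries more than in controls.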